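A bright band near 66 kDa turns up when serum-grown cells are labelled with certain fluorescent protease probes. It is albumin, and it appears even with a probe that cannot react. Why it survives the gel is unknown, but counting it makes the proteases seem more active than they are.

My other reading concerns marrow cultures, where mast cells take hold of antibodies indiscriminately, probably by their granules. Against a tube with those antibodies omitted, they seem to bear markers that they lack. Matched irrelevant antibodies reveal the mistake. Both reagents do something apart from their designed function, and a disarmed version shows how much.

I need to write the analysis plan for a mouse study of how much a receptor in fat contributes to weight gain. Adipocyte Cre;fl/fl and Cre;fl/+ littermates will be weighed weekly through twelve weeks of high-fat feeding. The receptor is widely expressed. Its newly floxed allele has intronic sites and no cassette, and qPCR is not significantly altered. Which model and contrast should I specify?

A mixed model can handle litters and repeated weighings, but it cannot separate deletion in fat from homozygosity for the insertions. My disarmed reagent would be the fl/fl mouse without Cre, and I have none. Receptor lost from the brain could be booked as an effect of fat. And whereas albumin runs as a separate band, body weight is one number, so I need extra animals to split it.

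Floxing alone can all but abolish a gene's function, despite intronic placement, cassette removal and a nonsignificant qPCR. I'll add Cre-negative fl/fl and fl/+ littermates on the same diet, and compare their weights and their receptor protein in fat and brain. Then I'll fit Cre, floxed genotype and their interaction on weight gain. Only the extra effect of Cre in homozygotes counts toward fat. If both fl/fl groups are equally affected, I'll report a constitutive defect and make no claim about the tissue responsible.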